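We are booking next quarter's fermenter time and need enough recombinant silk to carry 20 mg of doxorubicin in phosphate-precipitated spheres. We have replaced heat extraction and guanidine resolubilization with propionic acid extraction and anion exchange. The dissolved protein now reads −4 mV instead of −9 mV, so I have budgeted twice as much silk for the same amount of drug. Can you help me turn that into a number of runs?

Those readings come from dissolved molecules, before assembly determines which residues face outward. Acid silk without guanidine treatment can produce spheres about twice as negative that bind over 50% more doxorubicin, so you might need less silk. Evidence is limited, so measure before booking.

Make spheres from both stocks, check their zeta potential in 10 mM NaCl, and incubate 1 mg overnight in 1 ml of 25 µg/ml drug. The micrograms removed from solution give loading per milligram. Divide 20,000 µg by that loading, then by milligrams of spheres obtained per run, and round up.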